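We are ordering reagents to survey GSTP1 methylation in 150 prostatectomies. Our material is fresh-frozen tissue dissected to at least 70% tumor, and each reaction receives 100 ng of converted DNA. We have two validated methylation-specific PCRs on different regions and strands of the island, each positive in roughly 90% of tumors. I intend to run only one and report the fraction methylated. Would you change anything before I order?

Your reactions each receive 100 ng of mostly tumor DNA, which means thousands of tumor templates even allowing for conversion damage. A second assay on the same island can add many patients when templates are scarce and fragmented, as in a few nanograms from urine, because one region or strand may reach the tube while another does not. At your input, that chance absence is negligible. Both assays should identify nearly the same tumors, so go ahead with one.

1. Choose the assay with the better efficiency and cleaner background on unmethylated DNA.

2. Include methylated, unmethylated and no-template controls on every plate, along with a check for complete conversion.

3. Run a methylation-independent reference reaction on every specimen to confirm that it contains amplifiable converted DNA.

4. Fix the positivity threshold beforehand, and repeat specimens whose reference fails.

5. Report the positive fraction of evaluable tumors with a binomial confidence interval, naming the region tested.

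An occasional tumor may be methylated unevenly across the island, but that does not justify doubling the order for this survey.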